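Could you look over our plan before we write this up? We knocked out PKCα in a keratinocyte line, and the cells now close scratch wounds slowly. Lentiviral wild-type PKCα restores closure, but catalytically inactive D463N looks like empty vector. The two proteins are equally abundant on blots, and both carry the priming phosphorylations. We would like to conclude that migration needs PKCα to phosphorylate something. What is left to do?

Repeat the rescue with D463H alongside D463N, wild type and empty vector, all at matched protein levels. Your blots cannot show that D463N has lost only catalysis. Both mutants are primed and inactive, but D463N binds ATP over 1,000-fold more weakly than wild type and is regulated differently in cells. D463H loses about 100-fold and tends to mimic or exaggerate wild type.

Then work out which mutant deserves more weight.

1. Titrate ATP and ADP by microscale thermophoresis, using 50–100 nM labeled full-length protein, 10 mM MgCl₂ and twofold dilutions from millimolar nucleotide. If binding does not saturate, report a lower bound on Kd. A thermal shift at one concentration is insufficient, since nucleotides stabilize both mutants.

2. Estimate occupancy as [ATP]/([ATP] + Kd), ignoring ADP competition. Assuming 2 mM ATP and a wild-type Kd of 5 µM, a 100-fold loss leaves 80% occupied and a 1,000-fold loss leaves 29%.

3. Treat your keratinocytes with 500 nM PMA for 0, 4 and 24 hours. Follow dephosphorylation, degradation and partitioning in 1% Triton X-100, and favor the mutant that tracks wild type.

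If either mutant restores closure, catalysis is dispensable in this setting. D463H is a gain-of-function allele and might bypass a normal requirement, so check whether it outperforms wild type at endogenous expression. If both fail and one is regulated almost normally, your conclusion is better supported. Corroborate it with acute inhibition, remembering that ATP-competitive drugs also alter conformation.

The cellular evidence comes mainly from overexpression in one glioma line, and other labs' results are mixed, so use step 3 to see whether it holds in keratinocytes. For now, write that D463N failed to rescue, through either lost catalysis or altered conformation.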